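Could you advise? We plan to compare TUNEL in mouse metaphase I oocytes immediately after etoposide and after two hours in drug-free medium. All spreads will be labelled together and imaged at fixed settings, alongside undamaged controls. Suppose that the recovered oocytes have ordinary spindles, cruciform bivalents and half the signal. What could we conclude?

Staining variation is the obvious worry, but your shared labelling run and fixed settings address it.

You are also inferring loss from weaker labelling, which misleads if the target becomes covered. A well-made HIV surface protein, for instance, can barely stain when a sugar shields the antibody's site. In oocytes, the comparable trouble arises when damaged bivalents recover without microtubules: they become disorganised, and TUNEL falls despite persisting breaks, probably because the enzyme cannot reach them. Drug-only and immediate controls miss that.

Your oocytes would recover with spindles and keep their chromosome shape, which is where TUNEL remains useful. Subtract the undamaged baseline from both groups, divide recovered by freshly damaged, and report a reproducible fall as evidence of repair.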